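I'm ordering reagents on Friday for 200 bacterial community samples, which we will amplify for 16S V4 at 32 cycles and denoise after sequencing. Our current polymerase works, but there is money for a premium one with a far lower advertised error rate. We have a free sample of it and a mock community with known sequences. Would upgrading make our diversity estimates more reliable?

The natural first move is to buy on fidelity, but denoising removes most base errors anyway. Chimeras often survive filtering, and a more accurate enzyme can make several times more of them.

Before switching, sequence your mock amplified with each enzyme at 32 cycles and fewer. Generate all two-parent chimeras from its references, and flag reads at least three bases closer to a chimera than to any reference. Compare the percentage of total reads flagged. Take the enzyme with fewer chimeras, provided its yield and denoised errors are acceptable.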